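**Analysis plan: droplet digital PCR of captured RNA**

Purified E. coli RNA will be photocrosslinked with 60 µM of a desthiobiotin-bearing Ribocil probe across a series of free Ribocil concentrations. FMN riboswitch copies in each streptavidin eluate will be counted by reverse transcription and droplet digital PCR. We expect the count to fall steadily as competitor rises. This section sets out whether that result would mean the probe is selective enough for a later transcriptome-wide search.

A falling count will be read as competition at the riboswitch only. Pretagged Ribocil probes can show this while capturing substantial unrelated RNA, however precisely the target is counted. We will therefore also count two unrelated transcripts after pulldowns with the probe, its ligand-free version and DMSO. Matching probe and ligand-free counts, well above DMSO, will indicate ligand-independent background.

For the search, we will crosslink an alkyne probe, precipitate, click on desthiobiotin, reprecipitate and capture. This complete workflow improves selectivity but leaves some background, so a matched ligand-free probe will be our sequencing baseline.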